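A microbiologist would naturally assume that a yeast given tryptophan will make tryptophan-derived pigment if it can. Yet a Malassezia furfur strain can look feeble on plain Tween 80 agar and brown well on malt and bile medium. The plain agar's lack of added sulfur is one possible reason.

Cell biologists meet something similar when they put retinal pigment cells in clear buffer for fluorescence measurements. Red light raises the nitric oxide signal if pyruvate is included, but has no detectable effect without fuel. Both assays provide the intended input while leaving the response poorly supported.

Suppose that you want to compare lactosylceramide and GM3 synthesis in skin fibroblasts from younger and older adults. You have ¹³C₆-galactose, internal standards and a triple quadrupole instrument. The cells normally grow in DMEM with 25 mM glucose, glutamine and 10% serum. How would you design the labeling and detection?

Designing a tracer medium invites another simplification, which is to remove whatever might compete with the label. That may also remove what sustains the work.

| Case | Intended input | Support at risk | False reading |
|---|---|---|---|
| Yeast | Tryptophan | Possibly sulfur | Weak producer |
| Retinal cells | Red light | Pyruvate | Unresponsive cells |
| Fibroblasts | Labeled galactose | Glucose | Slow lipid synthesis |

The table shows a shared pattern, but cannot say whether dilution or undernourishment matters more. For fibroblasts, the reported answer is that low and zero glucose both give much weaker labeling. The evidence is qualitative, and the probable explanation is that glucose supplies energy, ceramide and sialic acid.

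Keep the regular 25 mM glucose medium and add 2.5 mM tracer the day after plating, with no starvation. Harvest all lines at matched times between 7 and 38 hours. Measure M+12 alongside M+6, because label also enters the lipids' glucose residue, and over 70% of each labeled product carries two labeled hexoses.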